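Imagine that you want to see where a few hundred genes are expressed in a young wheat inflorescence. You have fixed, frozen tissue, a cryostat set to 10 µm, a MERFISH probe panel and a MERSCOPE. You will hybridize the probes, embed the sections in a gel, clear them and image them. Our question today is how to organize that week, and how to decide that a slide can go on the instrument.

If you trained on animal tissue, you will want to clear until the section disappears. For animal tissues that clear normally, carry on doing that. But these wheat sections will be there days later, by eye and under the microscope, and they give good data anyway. You get few false detections, and genes turn up broadly where you expect them. So if you wait for transparency, you will postpone or throw away slides that would have worked.

Why can you still see them? Most likely you are looking at cell walls, because protease and detergent don't digest cellulose.

Here is a routine you can use. Start by mounting more sections than you need, since even replicates capture different numbers of transcripts.

Next, before you hybridize, look in the DAPI channel for autofluorescence, which can be strong. Put the slide in 70% ethanol in the manufacturer's photobleacher for three to eight hours, and look again at the same settings. The light is there to reduce background glow, so don't expect it to make the tissue vanish.

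Now hybridize, embed, and clear by the clock. Give the slide one day at 47 °C in clearing buffer with proteinase K. Then change to clearing buffer with no enzyme, at 37 °C, for one to four days, according to when you can get the instrument.

When that day comes, look at the autofluorescence once more. If it is still high, bleach for three additional hours. Stain with DAPI for nuclei and PolyT for messenger RNA, and make sure the nuclei have taken the stain.

There is no established cutoff for these inspections, and a handsome section can still give you low counts. That is why you choose among your sections afterwards. When the schedule is complete and you have done your checks, load the slide with the tissue in plain sight.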